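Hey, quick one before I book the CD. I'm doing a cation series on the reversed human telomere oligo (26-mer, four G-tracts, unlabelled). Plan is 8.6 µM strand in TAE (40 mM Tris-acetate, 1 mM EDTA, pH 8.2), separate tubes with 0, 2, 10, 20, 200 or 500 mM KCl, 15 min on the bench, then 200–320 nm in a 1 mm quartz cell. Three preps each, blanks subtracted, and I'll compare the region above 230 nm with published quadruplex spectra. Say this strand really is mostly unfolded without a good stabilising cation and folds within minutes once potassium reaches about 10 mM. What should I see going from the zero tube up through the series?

I'm picturing the strand in the zero tube, surrounded mostly by Tris, which screens its phosphates but is too bulky to sit between G-quartets. Could it find enough sodium to fold anyway? If the EDTA is the disodium salt, it meets about 2 mM. Sodium stabilises these folds much less well than potassium, so a strand needing about 10 mM potassium should stay mostly open.

Once KCl arrives, the strand needs only about two channel ions, and even 2 mM is over a hundredfold excess. It folds within minutes, so the bench wait is enough, and transfer to the cuvette changes nothing around it. Slower exchange between folds might adjust the band shape, but wouldn't hide the transition.

Can I see it clearly? I estimate an absorbance of roughly 0.2 at 260 nm in 1 mm, which is comfortable. Acetate, EDTA and concentrated chloride will spoil the shortest wavelengths, but should leave the region above 230 nm usable.

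So I'd expect a weak, unfolded-looking spectrum at zero, probably with a modest positive band near 255 nm, then a small or partial change at 2 mM. At 10 to 20 mM, a clear quadruplex spectrum should appear, levelling off by 200 to 500 mM. Most likely that means a growing positive band near 290 nm, with a shoulder around 265 to 270 nm and a dip near 240 nm if the fold is hybrid. The reversed sequence needn't match the native topology exactly, but you should see a saturating, potassium-dependent transition. I'd book the CD.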